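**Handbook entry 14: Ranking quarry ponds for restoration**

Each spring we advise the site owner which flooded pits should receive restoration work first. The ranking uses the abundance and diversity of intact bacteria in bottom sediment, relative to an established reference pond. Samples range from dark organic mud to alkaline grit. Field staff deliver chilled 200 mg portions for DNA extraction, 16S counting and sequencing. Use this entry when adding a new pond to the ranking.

1. **Validate extraction before ranking.** Bead-beating grit with its cells can sacrifice more DNA than attached bacteria supply, making a populated pond look barren.
2. **Spike replicates 15 minutes beforehand.** Use distinguishable gram-positive and gram-negative cells to track recovery, plus free DNA to track carryover, each near 10^7 copies.
3. **Release cells gently, so they stay whole.** Mix twice for 5 minutes in 800 µL of 0.12 M sodium phosphate (pH 8) containing 50 mg of acid-washed polyvinylpolypyrrolidone.
4. **Spin cold at 500×g for 10 minutes.** This settles grit, along with larger eukaryotic cells. Repeat with two 400 µL washes.
5. **Spin pooled supernatants cold at 10,000×g for 30 minutes.** This parts bacteria from dissolved DNA.
6. **Lyse pellet, grit and both together in identical buffers.** No option wins in every laboratory or material, and soil-like samples may favour retaining solids.
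7. **Divide each spike's total digital PCR count by its input.** If adding grit reduces recovery, keep it out of the pellet's tube.
8. **Compare native 16S yields and profiles, then rank.** Resident bacteria may resist detachment more than spikes do.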